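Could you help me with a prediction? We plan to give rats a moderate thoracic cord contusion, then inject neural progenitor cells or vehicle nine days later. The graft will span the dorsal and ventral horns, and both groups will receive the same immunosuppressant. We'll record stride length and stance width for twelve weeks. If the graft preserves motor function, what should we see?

You might see longer strides, but I wouldn't count on it. You are comparing groups on a number with more than one contributor, and your treatment could reach two of them. Whenever that happens, a change in the incidental contributor passes for a change in the one you care about. Microscopists meet this when a scarce protein gives a noisy image, which probably lowers its correlation with a membrane marker, so that a change in amount resembles a change in location.

Your graft enters the dorsal horn, which processes pain. In mice with compressed cords, a manipulation can preserve motor capacity yet raise sensitivity, and gait then ranks the groups backwards, probably through guarding. For contused rats this is only a suspicion, but short, wide steps could make you abandon a useful graft.

To check, test paw withdrawal with filaments suited to rats, and tail flick, before injury and every two weeks, including in shams. At week twelve, judge motor capacity by swimming, which takes weight off the paws, and by rotarod. Don't train on the rod earlier, as the exercise might itself be therapy. Worse gait with greater sensitivity but better performance would point to guarding.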